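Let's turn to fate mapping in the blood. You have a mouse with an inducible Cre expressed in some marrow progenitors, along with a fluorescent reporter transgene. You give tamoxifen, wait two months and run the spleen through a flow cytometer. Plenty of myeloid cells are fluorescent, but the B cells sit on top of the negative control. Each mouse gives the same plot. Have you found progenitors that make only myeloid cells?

Each fluorescent event arises from two things: an ancestor recombined, and its descendant expresses the reporter today. If B cells express that transgene poorly, they look negative in every mouse, whatever their ancestry. So first show that this reporter lights up B cells, using a driver known to recombine in them. Then repeat your experiment with a reporter at another locus, keeping the driver, dose and schedule unchanged. If B cells now appear, your first reporter was probably hiding them. Their absence counts as evidence only with a reporter that can display them.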